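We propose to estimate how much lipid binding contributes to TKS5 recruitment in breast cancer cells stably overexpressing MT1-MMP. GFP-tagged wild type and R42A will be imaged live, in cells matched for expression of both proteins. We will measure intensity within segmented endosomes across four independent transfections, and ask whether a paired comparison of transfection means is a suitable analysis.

**Review**

Unequal expression is the obvious objection, and the matching answers it. The analysis also depends on a mutant representing one missing activity. If it lacked a second activity that affected the readout, the estimate would absorb both losses. The familiar R42A/R93A construct has this fault, because R93A abolishes MT1-MMP association and recruitment while largely sparing lipid binding.

This proposal, however, leaves arginine 93 intact. R42A loses detectable phosphoinositide binding and is known to retain MT1-MMP association in this kind of system, so the ordinary interpretation holds.

Proceed with the paired comparison. Average cells within each transfection, treat the four transfections as replicates, and report the difference, which is likely to be small, with its confidence interval as the estimated lipid contribution.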